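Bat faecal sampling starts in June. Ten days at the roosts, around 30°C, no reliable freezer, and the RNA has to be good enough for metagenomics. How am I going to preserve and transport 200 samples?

I'd collect straight into DNA/RNA Shield, which inactivates viruses and should protect RNA for ten days, although 30°C is near its limit.

- Prefill about 230 screw-cap tubes with 1 ml each, allowing for spares and daily blanks.
- Lay clean plastic beneath the roost, collect within an hour or two, and thoroughly break up about 100 mg per tube.
- Keep tubes in a shaded cool box, then freeze at −80°C on return.
- Transport them triple-packed with absorbent, confirming permits and shipping classification now.

Shield lyses virions, so if you need particle enrichment, take duplicates in RNAlater and keep them on ice. For virus isolation, use a liquid nitrogen dry shipper.

Before June, trial your extraction on pellets spiked with an RNA virus and held in Shield at 30°C for ten days, and arrange rabies vaccination and respirators.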